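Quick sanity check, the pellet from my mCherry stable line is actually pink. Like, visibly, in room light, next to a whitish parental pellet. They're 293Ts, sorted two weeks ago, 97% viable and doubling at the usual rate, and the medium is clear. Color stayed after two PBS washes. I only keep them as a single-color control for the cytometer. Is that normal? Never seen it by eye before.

Yes, that's normal. mCherry absorbs green and yellow light strongly, and sorted 293Ts often make enough to turn a pellet pink in room light. With normal growth and 97% viability, they're fine to keep using. Just check that they're on scale at your usual cytometer settings and at least as bright as your samples.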